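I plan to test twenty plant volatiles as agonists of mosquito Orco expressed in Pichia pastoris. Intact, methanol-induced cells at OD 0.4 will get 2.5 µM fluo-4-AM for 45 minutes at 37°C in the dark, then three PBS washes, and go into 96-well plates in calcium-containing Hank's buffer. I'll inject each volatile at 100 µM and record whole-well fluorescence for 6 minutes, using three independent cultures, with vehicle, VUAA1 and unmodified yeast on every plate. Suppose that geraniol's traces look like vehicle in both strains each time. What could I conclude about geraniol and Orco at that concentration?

Provided VUAA1 gives its expected response on those plates, I could conclude that 100 µM geraniol has no detectable agonist activity at Orco over six minutes in this system.

Could the traces be flat simply because the dye never got in? Intact yeast can load AM dyes poorly, and whole-well fluorescence doesn't show how many cells are stained. However, the VUAA1 wells contain the same loaded cells, so failed loading would flatten them too, and I would see a failed assay instead of mistaking it for an inactive compound. A clear VUAA1 rise over vehicle in the Orco strain, absent from unmodified yeast, establishes that there is enough dye and functional channel to report influx. Poor loading cannot selectively erase geraniol's response.

With that control responding in all three cultures, I'd score geraniol as negative at this concentration and report its response as a percentage of VUAA1's, with an interval showing how small an effect could have been missed. That would be unsurprising, since odorants generally act through the tuning receptor partnered with Orco.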